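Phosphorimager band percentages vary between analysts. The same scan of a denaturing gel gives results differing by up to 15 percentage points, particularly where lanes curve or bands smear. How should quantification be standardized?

Use one written procedure that fixes lane boundaries, band windows and background subtraction, since these usually cause most of the disagreement.

Work from the original scan in software such as ImageQuant, and check for saturation. Avoid exported display images, and linearize .gel files if using Fiji. Trace each lane along its curve at a constant width that covers the whole band, then integrate the lane profile.

Define product and substrate windows from markers and control lanes, following the curvature of the gel. Decide beforehand what smear means. Extension or excision intermediates should get their own window, while overlapping bands should be split by a fixed rule, such as the lowest point between peaks. Use one background method, preferably a baseline from nearby empty gel, because rolling-ball subtraction can remove real smear. Report product as a percentage of total corrected lane signal, stating whether the wells are included.

To find the present discrepancy, have two analysts use identical saved regions. If they now agree, boundaries were responsible. Otherwise, compare their background settings and formulas. Then have everyone score several gels blind, including known product and substrate mixtures, aiming for agreement within about 3 percentage points.

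Rerun lanes that cannot meet that standard. Desalting samples, flushing urea from the wells, pre-running the gel and avoiding the outer lanes will reduce the distortion.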